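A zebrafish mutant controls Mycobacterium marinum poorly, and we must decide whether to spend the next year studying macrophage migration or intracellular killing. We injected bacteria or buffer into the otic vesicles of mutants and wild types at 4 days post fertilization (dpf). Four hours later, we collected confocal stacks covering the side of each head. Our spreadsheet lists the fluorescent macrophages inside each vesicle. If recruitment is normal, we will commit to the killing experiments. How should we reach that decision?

A decision taken straight from the spreadsheet could dismiss a real migration defect. At 4 dpf, macrophages enter the vesicle less readily than at 3 dpf and gather around it, so both genotypes can have low interior counts even when one attracts many more cells.

Consider how a count arises. Suppose infection draws R extra macrophages to the ear and a fraction f enters. After background subtraction, the interior holds fR and the neighboring tissue holds (1 − f)R. When f is small, a substantial difference in R becomes a slight difference inside, easily lost in variation between larvae. Adding the compartments removes the unknown fraction:

fR + (1 − f)R = R.

The procedure follows from this sum.

1. Find how far the gathering extends, since no validated distance exists. In pilot wild types, plot macrophage density against distance from the vesicle wall for infected and buffer-injected ears. End a surrounding band where the curves meet.
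2. Fix that width before comparing genotypes, and make sure every stack covers it.
3. Record interior and band counts separately, then add them for each larva.
4. Remove the contribution of resident and wound-attracted cells. For each genotype, estimate R as the mean infected sum minus the mean buffer sum.
5. Compare these estimates and their uncertainty, repeating the comparison with slightly narrower and wider bands.
6. Film a few larvae from one to five hours after injection to confirm that cells collect within the region. The age effect rests on qualitative imaging, so there is no established f with which to rescale the spreadsheet.

A lower R in mutants is a reason to pursue recruitment, starting with whether they simply have fewer macrophages. Similar, reasonably precise estimates support turning to killing. If the stacks cannot accommodate the band, repeat with wider coverage, or inject at 3 dpf and count inside.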